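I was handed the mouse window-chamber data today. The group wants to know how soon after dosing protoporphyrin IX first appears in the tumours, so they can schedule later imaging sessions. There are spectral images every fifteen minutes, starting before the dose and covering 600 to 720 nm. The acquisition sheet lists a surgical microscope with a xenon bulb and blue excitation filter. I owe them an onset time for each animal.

Onset depends on the faintest signals, so my baseline matters most. I would instinctively make it decrease like autofluorescence, but reflected leakage from that bulb could tip it upward. Forbidding that would probably make onset look late. I will fit nonnegative porphyrin and photoproduct templates plus a line with unrestricted intercept and slope, calling detection wherever the porphyrin amplitude exceeds that pixel's 99.99% confidence half-width. The delay is only my inference, so I will add known peaks to the predose spectra and compare recovery with and without the constraint.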